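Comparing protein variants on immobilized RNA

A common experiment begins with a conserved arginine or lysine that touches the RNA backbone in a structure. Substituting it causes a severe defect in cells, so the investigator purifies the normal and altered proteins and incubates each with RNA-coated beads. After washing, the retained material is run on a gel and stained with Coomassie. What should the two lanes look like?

If the residue makes one peripheral contact in a long, tight-binding channel, expect similar bands, with the mutant perhaps slightly weaker. Conservation and phenotype suggest that the residue matters, but recovery depends on the whole interface and the reagent concentrations.

First count the remaining contacts. Then calculate the fraction of protein bound:

f = [S − sqrt(S² − 4PR)] / (2P)

Here P is total protein, R is total RNA sites, Kd is the dissociation constant, and S = P + R + Kd. With 1 µM protein and 2 µM sites, raising Kd from 10 to 100 nM only lowers f from 99% to 92%.

Treat washing separately. Without rebinding, a fraction exp(−koff × t) survives, where koff is the dissociation rate and t is wash time. Larger losses are likelier with small interfaces, buried or base-specific contacts, misfolding or marginal binding.

Evidence for this expectation is limited, and laboratories report mixed results. Test your own pair by titrating protein against trace RNA in a gel shift, since matching bands do not establish matching affinities.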